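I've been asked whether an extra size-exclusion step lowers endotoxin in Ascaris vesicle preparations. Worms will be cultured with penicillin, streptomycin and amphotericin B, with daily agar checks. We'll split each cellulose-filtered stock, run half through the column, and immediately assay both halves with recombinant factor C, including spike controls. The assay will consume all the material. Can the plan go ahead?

Most people would worry about false positives from cellulose glucans, but recombinant factor C doesn't respond to them.

I'm more struck by the use of selective detectors on a mixed gut flora, since anything lacking the detected feature passes as absent. Mycoplasma can survive these drugs, evade both plates and endotoxin tests, and accompany vesicles. For particle counts or macrophage assays, that calls for ciprofloxacin throughout and daily mycoplasma testing.

To distort a result, however, it must contribute to the quantity I want. My quantity is endotoxin itself, and mycoplasma makes none. Both halves also share one culture history. It may well be present, but it can't change which half holds more endotoxin. I'll run the comparison unchanged.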